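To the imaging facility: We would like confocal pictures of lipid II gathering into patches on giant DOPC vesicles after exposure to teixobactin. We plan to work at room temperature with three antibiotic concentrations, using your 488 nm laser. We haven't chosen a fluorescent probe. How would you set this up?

Thanks for the request. You will be watching a dyed molecule in place of the natural one, and an attachment can spoil an interaction if it sits where a partner needs to grip. The customary site for the dye NBD is the lysine of lipid II's pentapeptide stem. With a ligand that engages the stem, that probe can show no clusters at all, probably because the dye interferes.

Your ligand, however, is teixobactin, which leaves the stem free and is known to cluster the lysine-labelled lipid. The customary probe is the right choice.

Electroform DOPC vesicles with about 0.4 mol% lysine-labelled NBD-lipid II in 300 mM sucrose. Add them to teixobactin in 300 mM glucose on BSA-coated slides, excite at 488 nm, and look for patches that untreated vesicles lack.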